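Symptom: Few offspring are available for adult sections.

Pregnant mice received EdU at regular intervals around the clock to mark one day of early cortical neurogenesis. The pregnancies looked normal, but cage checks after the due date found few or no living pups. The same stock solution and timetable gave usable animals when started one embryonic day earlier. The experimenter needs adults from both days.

Suspect the injection schedule, because tolerance appears to vary with stage. In ICR dams at 15 mg/kg, four-hourly dosing spares roughly 60% of pups at E10.5–E11.5 but almost none at E11.5–E12.5. Put survival ahead of catching every S phase. For the later day, give four 15 mg/kg injections six hours apart, which still labels about five times as densely as one pulse. Survival on this schedule is unquantified, so follow pilot litters through nursing for each stage and strain. Merely shrinking each dose is untested, since handling may contribute.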